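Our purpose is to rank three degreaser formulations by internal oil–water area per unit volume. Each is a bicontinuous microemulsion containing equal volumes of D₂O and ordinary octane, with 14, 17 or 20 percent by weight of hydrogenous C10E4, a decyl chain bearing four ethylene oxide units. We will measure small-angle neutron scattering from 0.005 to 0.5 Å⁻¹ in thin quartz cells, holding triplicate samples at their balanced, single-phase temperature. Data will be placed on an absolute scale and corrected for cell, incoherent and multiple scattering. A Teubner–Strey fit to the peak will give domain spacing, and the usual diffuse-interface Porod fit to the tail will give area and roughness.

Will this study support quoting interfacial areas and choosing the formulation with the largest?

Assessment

A Porod fit assumes two media, so we first need to ask how closely the surfactant resembles the oil. In units of 10⁻⁶ Å⁻², the scattering length densities are about 6.4 for D₂O, −0.5 for octane, −0.4 for the decyl chains and 0.6 for dry ethylene oxide. The headgroups thus differ from oil by a sixth of the full contrast, and more when hydrated. That could matter, since film scattering falls as the inverse square of q and gains on the inverse fourth-power tail.

However, the headgroups lie between oil and water in both position and scattering density. The profile climbs steadily across the interface, with no separate peak or trough. To leading order, this simply broadens the step, which the diffuse-interface factor absorbs. The fitted roughness will include headgroup structure, while the prefactor still gives area from the full oil–water contrast.

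Next, we need a usable fitting window. Taking roughly 55 Å² and 580 Å³ per molecule, we get areas around 0.012 to 0.018 Å⁻¹ and a peak near 0.03 to 0.04 Å⁻¹. At 0.15 Å⁻¹, the tail should be several tenths of an inverse centimetre or more, comparable with the incoherent background. Measuring out to 0.5 Å⁻¹ pins that background down, leaving a workable range well beyond the peak.

Some surfactant will also dissolve in the octane instead of sitting at the interface. That lowers the real area, which is what we measure, and barely changes the contrast. Since the loss is similar in all three samples, successive formulations should still differ by about 20 percent. Absolute calibration might be off by five to ten percent, but that error is shared and cannot reorder them, and triplicate scatter should be much smaller than the gaps.

Yes, we can be confident that the study supports quoting areas and choosing the largest, most likely the 20 percent formulation. We should go ahead as planned.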